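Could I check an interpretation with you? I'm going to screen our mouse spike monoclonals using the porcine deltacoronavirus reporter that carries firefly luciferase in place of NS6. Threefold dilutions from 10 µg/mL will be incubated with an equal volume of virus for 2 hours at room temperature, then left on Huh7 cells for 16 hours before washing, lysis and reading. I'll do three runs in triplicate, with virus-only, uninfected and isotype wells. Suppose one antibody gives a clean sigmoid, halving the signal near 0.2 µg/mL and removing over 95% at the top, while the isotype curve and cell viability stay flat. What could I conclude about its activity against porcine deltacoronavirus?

Let's follow the signal from the tube to the luminometer. We first mix antibody with an equal volume of virus, which halves its concentration. If 10 µg/mL describes the solution before mixing, the top concentration is really 5 µg/mL and the midpoint is 0.1 µg/mL. That affects how we report potency, but leaves the interpretation intact. Some virus may decay during two hours at room temperature, but the virus-only and isotype wells share that loss.

Next, the surviving virus enters cells, replicates and expresses luciferase from the NS6 position. Could we be reading enzyme carried in with the virus stock? We wash before lysis, and any residue would create a floor that a spike antibody couldn't remove. With over 95% of the signal gone, that floor must be small. Conversely, could light be lost without infection being blocked? Flat viability argues against cell loss, and the wash removes most antibody before it could meet the enzyme. The flat isotype curve also argues against a general effect of immunoglobulin.

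We do leave antibody present for all 16 hours, so it could suppress some secondary spread as well as initial entry. That could shift the midpoint somewhat, and we can't identify which step is blocked, but both are real antiviral effects. Replacing NS6 may alter growth, yet the antibody still meets spike on a deltacoronavirus particle, so there is little reason to think the inhibition is peculiar to the reporter.

We can conclude that this antibody neutralises the porcine deltacoronavirus reporter in Huh7 cells, with an IC50 near 0.2 µg/mL on the stated concentration basis and over 95% inhibition at the top dose. It will probably neutralise the parental strain too. Its exact potency in porcine cells, breadth across strains and protection in pigs would need their own measurements.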